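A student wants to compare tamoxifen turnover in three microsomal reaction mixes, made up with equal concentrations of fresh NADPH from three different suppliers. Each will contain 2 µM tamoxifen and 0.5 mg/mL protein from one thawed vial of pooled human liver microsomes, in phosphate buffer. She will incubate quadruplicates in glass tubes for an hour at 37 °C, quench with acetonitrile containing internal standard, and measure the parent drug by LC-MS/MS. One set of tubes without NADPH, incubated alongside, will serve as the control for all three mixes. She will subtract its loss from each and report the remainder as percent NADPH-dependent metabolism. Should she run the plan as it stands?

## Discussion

The shared control is valid if the three mixes lose tamoxifen equally by routes that don't need NADPH, so I should look at what could make them differ. Tamoxifen is a lipophilic amine that sticks to surfaces and partitions into microsomal membranes, which means both the tubes and the microsomes act as sinks. But the glass, protein concentration and source vial are the same throughout. The membranes should keep much of the drug off the walls, and acetonitrile should recover most of what is bound. Any residual loss should also appear in the control, as should degradation by light in tubes handled side by side.

The NADPH itself brings more than reducing power. Suppliers can differ in counterion, water content and traces of oxidized cofactor. At ordinary concentrations in phosphate buffer, though, I wouldn't expect these to shift pH or drug binding appreciably. The salts and cofactor should elute well ahead of tamoxifen, and the internal standard helps with remaining differences in ionization. If an impurity slows the enzymes, that is a real supplier difference, which she wants to detect. Separate controls without NADPH would simply be three copies of the same mixture.

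NADPH also supports flavin monooxygenase activity and some peroxide formation, so the loss need not be entirely due to cytochrome P450. Her reported quantity makes no such claim, however. Tamoxifen N-oxide can revert to the parent, but that would affect net turnover in all three mixes. An hour may also run beyond the linear phase, which would matter for intrinsic clearance, whereas she is reporting percent loss at a fixed time.

I find nothing here that is likely to make the common control misleading, and I am fairly confident the subtraction is sound. She should run the plan as it stands.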